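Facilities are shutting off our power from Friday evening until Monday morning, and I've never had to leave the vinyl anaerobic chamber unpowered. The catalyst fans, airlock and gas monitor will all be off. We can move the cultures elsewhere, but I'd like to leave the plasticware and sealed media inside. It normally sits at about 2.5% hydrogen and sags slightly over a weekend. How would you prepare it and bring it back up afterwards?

Plasticware and sealed media should be fine inside. Some oxygen will diffuse in, so allow Monday for recovery.

1. Beforehand, check the gloves, cuffs and door seals, and make sure you have enough gas for several purges. Slight weekend sagging is normal.
2. On Friday, remove the cultures, tighten media caps and clear out open liquids and wet waste to limit condensation. Fit freshly regenerated catalyst while the fans still run.
3. Cycle the airlock so it is anaerobic and near atmospheric pressure, then latch both doors. Inflate the bag slightly more than usual with your normal mix, without making it taut, and move sharp objects away from where it might settle.
4. Close the cylinders and switch off the equipment, particularly as room ventilation may stop too. Leave a sign saying not to open it.
5. On Monday, restore the fans, monitor and gas. If the bag has collapsed, find the leak and purge with nitrogen first.
6. Exchange gas with your usual mix (no more than 5% hydrogen) until hydrogen holds near 2.5%. Recheck after a few hours, because removing oxygen consumes it. If oxygen stays high despite adequate hydrogen, swap the catalyst.

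Return cultures once oxygen holds at your usual baseline. Give the plasticware overnight before sensitive work, and set aside any resazurin media that stay pink.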